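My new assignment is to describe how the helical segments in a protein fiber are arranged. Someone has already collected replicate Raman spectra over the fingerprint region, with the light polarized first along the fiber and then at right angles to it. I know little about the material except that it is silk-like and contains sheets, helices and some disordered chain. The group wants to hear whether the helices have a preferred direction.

What would convince me that they have none? Matching amide I heights would not, since a mixture of aligned α-helices (stronger parallel) and aligned 3₁-helices (stronger perpendicular) can produce that too. I need bands that balance at a different composition. So I will also fit 1266, 1241 and 1416 cm⁻¹ and work out (I∥ − I⊥)/(I∥ + I⊥) for each, remembering that sheets alone can polarize 1241. If amide I is balanced while 1266 and 1416 clearly are not, I will report orientation. I will suggest randomness only if every helical band sits tightly around zero across replicates.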